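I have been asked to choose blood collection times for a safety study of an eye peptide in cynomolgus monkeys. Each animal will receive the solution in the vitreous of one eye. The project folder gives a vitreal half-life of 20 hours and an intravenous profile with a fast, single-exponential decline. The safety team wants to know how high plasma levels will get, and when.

Those 20 hours tell me when peptide leaves the vitreous, but it could spend almost as long again on its way to blood. If I assume immediate arrival, I could overstate the maximum and schedule my bleeds before it.

I'll therefore simulate two routes. One feeds plasma directly at k1·A, where A is the vitreal amount and k1 = 0.693/20 per hour. The other passes through a transit pool, dB/dt = k1·A − k2·B, and feeds plasma at k2·B. Trying k2 from k1/3 to 3·k1 puts the peak at roughly 16–48 hours.

I can't bank on that delay, since findings differ between labs and some drugs peak well inside one vitreal half-life. To check ours, I'll request bleeds at 0.5, 1, 2, 4, 8, 12, 18, 24, 36, 48, 60, 96 and 120 hours.

When the concentrations arrive, I'll lock the vitreal and intravenous parameters, estimate k2, and see which route reproduces the rise, peak and tail. If k2 comes out far above k1, I can drop the extra pool.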